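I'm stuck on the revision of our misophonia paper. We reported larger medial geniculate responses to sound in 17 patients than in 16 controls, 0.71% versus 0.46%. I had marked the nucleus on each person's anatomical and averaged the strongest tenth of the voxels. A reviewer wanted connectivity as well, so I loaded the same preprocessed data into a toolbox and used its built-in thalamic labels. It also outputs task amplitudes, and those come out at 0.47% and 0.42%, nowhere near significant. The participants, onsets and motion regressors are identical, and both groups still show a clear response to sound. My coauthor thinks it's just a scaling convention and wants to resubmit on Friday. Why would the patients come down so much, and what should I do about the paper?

My best bet is the change of outline, with voxel selection the other suspect, since the toolbox probably averages its whole label. In a nucleus this small, the strongest tenth is only a few voxels, so the boundary can shift one group more than the other. Selecting and measuring in the same data also selects favourable noise, and patients may be noisier despite the motion regressors. Scaling should shrink both groups proportionally, yet patients fell 34% and controls 9%.

Using your original model, extract both the whole-region mean and the top tenth from both sets of masks. Compare each person's hand-drawn minus atlas value between groups, since losing significance doesn't itself show that the effect changed.

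- If the difference follows the masks, compare their volumes and registration by group and overlay them on the functional images. Your patient outlines may catch vessels or neighbouring tissue, or the atlas may miss the nucleus, so neither is automatically right. Have someone redraw yours blind to diagnosis.
- If it follows voxel selection, compare residual noise between groups, then select voxels on odd runs or blocks, measure on even ones, and swap. A real focal response should persist, whereas selection bias won't.
- If all four versions show it, check the toolbox's smoothing, denoising and percent signal calculation.

Hold the resubmission until this is done, which may well be by Friday. Keep the claim if its direction and rough size hold across blinded and atlas masks with independent selection. Otherwise, report it as dependent on the method and tell the editor why. Either way, give every estimate with its confidence interval, and settle the masks before using them as connectivity seeds, with one fixed voxel set across conditions.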